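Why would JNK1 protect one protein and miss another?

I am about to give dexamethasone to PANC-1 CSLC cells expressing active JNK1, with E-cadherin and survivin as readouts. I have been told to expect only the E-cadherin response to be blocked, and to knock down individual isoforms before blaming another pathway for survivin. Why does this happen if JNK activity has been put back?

You have put back only JNK1. In these cells, E-cadherin is governed mainly by JNK1, whereas survivin mainly needs JNK2, so the construct is the wrong isoform for survivin, which still falls. Whether dexamethasone actually lowers it through JNK2 is unsettled, because the phosphatase it induces, MKP-1, also targets ERK and p38.

Silence JNK1 and JNK2 separately beside a nontargeting siRNA, and blot both readouts and both kinases. Expect survivin to drop mainly with JNK2 loss, then try active JNK2 during dexamethasone treatment.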